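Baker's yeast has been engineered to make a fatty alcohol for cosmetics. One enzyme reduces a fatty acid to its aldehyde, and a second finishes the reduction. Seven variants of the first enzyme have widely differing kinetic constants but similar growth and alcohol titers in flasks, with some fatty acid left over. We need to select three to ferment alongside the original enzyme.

Aldehyde forms at E × v, where E is enzyme concentration and v = kcat × S/(Km + S). If removal capacity is C, aldehyde accumulates whenever E × v exceeds C. Flasks may stay below C while fermenters cross it, damaging cells and leaving acid unconverted. Choosing for speed can therefore backfire.

Since C is unknown, sample v widely. Calculate it over plausible substrate concentrations S, then ferment the best flask producer, the slowest variant maintaining flask titer, and one bridging the widest remaining gap. Experimental support is sparse, so check a slow winner by lowering the original enzyme's expression.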